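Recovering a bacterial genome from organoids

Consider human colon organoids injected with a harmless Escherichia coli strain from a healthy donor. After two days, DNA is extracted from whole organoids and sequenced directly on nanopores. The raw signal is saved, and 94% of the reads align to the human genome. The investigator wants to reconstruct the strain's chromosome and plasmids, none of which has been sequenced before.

Failure to align does not make a read bacterial. The remaining 6% includes human repeats, which can tangle contigs and masquerade as plasmids. Positive evidence comes from Dam, an adenine methylase present in E. coli but absent from mammals.

Call 6-methyladenine from the signal and locate Dam sites within each unaligned read's own sequence. Assemble only reads with three or more confident site calls, at least half of them methylated. Treat this threshold as provisional, adjusting it until human reads almost never qualify, and search the rejected reads for small plasmids.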